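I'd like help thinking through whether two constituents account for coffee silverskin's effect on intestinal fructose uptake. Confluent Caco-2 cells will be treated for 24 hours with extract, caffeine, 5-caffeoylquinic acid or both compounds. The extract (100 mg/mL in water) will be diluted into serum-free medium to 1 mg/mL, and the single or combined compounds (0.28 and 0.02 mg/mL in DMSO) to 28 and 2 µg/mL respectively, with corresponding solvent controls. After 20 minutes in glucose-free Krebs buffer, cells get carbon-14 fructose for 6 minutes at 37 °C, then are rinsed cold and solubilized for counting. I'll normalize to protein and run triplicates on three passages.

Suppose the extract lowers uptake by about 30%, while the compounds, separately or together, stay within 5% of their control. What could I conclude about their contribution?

The comparison depends on how much solvent each treatment delivers. The extract is diluted 100-fold, adding 1% water, which is negligible. Taking caffeine from 280 to 28 µg/mL, or 5-caffeoylquinic acid from 20 to 2 µg/mL, is only a tenfold dilution. Those wells therefore contain 10% DMSO, and the combination contains 20% if made from separate stocks.

Caco-2 cells generally tolerate roughly 0.5 to 1% DMSO for a day. At 10%, membrane damage, altered transport and cell loss are likely. Matched solvent controls would be equally injured, so treatment and control could agree within 5% because little regulated uptake remains and the counts largely reflect leakage or trapped label. Protein normalization cannot restore that lost responsiveness.

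The result would therefore support a roughly 30% reduction by the extract, but no conclusion about either compound's contribution. The compound arms should be repeated with 1,000-fold more concentrated 5-caffeoylquinic acid than the final dose (2 mg/mL in DMSO) and aqueous caffeine (2.8 mg/mL, diluted 100-fold). Every arm, including the extract, should contain 0.1% DMSO and 1% added water. If vehicle uptake matches untreated cells and the compounds remain inactive, they are insufficient by themselves to explain the effect.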